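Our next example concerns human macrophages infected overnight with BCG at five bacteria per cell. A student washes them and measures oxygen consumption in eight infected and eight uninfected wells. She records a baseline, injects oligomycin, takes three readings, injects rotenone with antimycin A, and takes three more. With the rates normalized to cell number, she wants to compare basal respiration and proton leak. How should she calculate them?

You may remember that heavily infected macrophages can give an inflated background when FCCP comes before rotenone and antimycin A. Subtracting it can push basal respiration and leak below zero, which is why such assays need matched wells without FCCP. But look at her injections. These cells never received an uncoupler, so her final readings already provide the right background. She should proceed normally, subtracting each well's post-inhibitor minimum from its last baseline reading for basal respiration, and from its oligomycin minimum for leak.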